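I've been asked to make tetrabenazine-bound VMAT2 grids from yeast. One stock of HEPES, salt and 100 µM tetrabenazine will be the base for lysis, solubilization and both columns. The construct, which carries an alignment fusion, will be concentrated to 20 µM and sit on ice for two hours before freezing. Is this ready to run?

The transporter's small size would be the obvious worry, but the fusion is there to handle alignment.

Adding an inhibitor at extraction can mean trusting membrane binding kinetics through a long spell in detergent. For unknown reasons, even reserpine can be absent after drug-free columns, although purified VMAT2 can bind it without a gradient. A size shift may just be a captured host complex, and proves neither loading nor oligomerization. Results vary among labs, so anyone dosing only early should check occupancy.

That failure needs the purified protein to be left without drug. Mine never is, because the last column uses the same stock as the lysis. It ends with two hours in a fivefold excess of tetrabenazine, which already amounts to dosing after purification. I'll run the plan as written and inspect the pocket density during model building, as usual.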